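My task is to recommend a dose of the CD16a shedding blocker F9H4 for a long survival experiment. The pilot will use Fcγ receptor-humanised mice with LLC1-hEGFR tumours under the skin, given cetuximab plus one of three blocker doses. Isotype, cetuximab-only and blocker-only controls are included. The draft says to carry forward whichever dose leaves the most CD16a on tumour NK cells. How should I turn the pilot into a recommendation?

The ranking is only as good as its readout, and this one could favour a dose that does nothing. Cetuximab plus F9H4 lowers CD16a on tumour NK cells and macrophages in this model, while inhibiting growth. An ineffective dose might leave more receptor there and win. Since the reason for the tumour loss is unknown, I can't simply reverse the ranking and reward the lowest staining either.

I need blood from every mouse at the tumour harvest. With a CD16 clone that F9H4 doesn't compete with, I'll calculate the percentage of NK cells that are CD16a-positive. The first check is that cetuximab alone brings the blood value below isotype. If it doesn't, there is nothing to rescue and I can't rank doses that way. If it does, I'll see how much of the loss each dose prevents.

That gives me systemic activity, though it proves neither blocked cleavage nor adequate occupancy in the tumour. Efficacy has to come from the growth curves. I'll shortlist doses by blood rescue and choose among them by tumour growth.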